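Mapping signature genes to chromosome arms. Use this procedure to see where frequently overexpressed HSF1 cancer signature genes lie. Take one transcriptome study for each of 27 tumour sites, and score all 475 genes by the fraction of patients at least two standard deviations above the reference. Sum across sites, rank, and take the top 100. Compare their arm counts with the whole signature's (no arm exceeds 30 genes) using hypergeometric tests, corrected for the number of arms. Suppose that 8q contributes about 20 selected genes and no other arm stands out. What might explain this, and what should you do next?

The hypergeometric test allows for each arm's share of the signature. Selecting 100 of 475 genes should take about six at most from an arm carrying 30 or fewer, so 20 on 8q is a strong enrichment that gene content cannot explain and that will survive correction. The likeliest cause is increased dosage from 8q gain, which is common across cancers. HSF1 and MYC both lie there, but higher HSF1 activity alone should raise targets on many arms. Next, compare each gene's expression with its copy number in the same patients, within each tumour site, and repeat the ranking in tumours without 8q gain. If dosage is responsible, the enrichment should largely disappear.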